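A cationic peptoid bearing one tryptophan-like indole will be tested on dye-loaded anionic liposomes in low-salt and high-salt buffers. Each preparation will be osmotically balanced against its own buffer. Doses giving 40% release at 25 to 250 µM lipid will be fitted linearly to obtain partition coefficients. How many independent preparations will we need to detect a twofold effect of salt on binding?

Changing salt often prompts concern about osmotic leakage, which your balanced preparations prevent. Before counting replicates, though, notice that performance is standing in for affinity. Where an irreversible outcome takes several stages, a change in any stage may be credited to the first, and repetition only makes that attribution more precise.

Salt could affect how the peptoid opens defects as well as how it binds. For a peptide, equi-activity coefficients can exceed tryptophan-derived ones severalfold despite good linearity, possibly because of such later stages. That rests on one system and is just a suspicion for peptoids. Still, unequal inflation in your two buffers could create or conceal a twofold difference.

Treat the leakage coefficients as apparent, and base replication on measured free peptoid.

1. Confirm that the indole's emission shifts on binding, which this method requires.
2. In each buffer, prepare dye-free samples across both concentration ranges, because partitioning may vary non-monotonically with either. Match the leakage time and temperature.
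3. Excite at 280 nm, subtract blanks, and fit free and bound log-normal bands, fixing the free position and width from a standard in that buffer.
4. Obtain free peptoid from the amplitude ratio, and bound peptoid by subtraction.
5. Pilot three preparations, and use the scatter in their spectral coefficients to set the final number.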